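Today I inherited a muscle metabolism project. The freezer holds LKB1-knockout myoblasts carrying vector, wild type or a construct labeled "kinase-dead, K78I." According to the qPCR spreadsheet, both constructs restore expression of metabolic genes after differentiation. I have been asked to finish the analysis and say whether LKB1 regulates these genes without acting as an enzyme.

I cannot trust that label, because K78I reportedly keeps something like 10% activity. In tumors it can bring back transcription and anti-PD-1 response without curbing growth, whereas inactive D194A gives knockout-like expression. My genes might likewise need only a trickle of activity. The residual amount could differ in muscle, so I will measure phospho-AMPK against wild-type lysate diluted into knockout lysate, going below 10%. Above all, I need a D194A line with matched expression. I will claim kinase independence only if that line restores the genes too.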